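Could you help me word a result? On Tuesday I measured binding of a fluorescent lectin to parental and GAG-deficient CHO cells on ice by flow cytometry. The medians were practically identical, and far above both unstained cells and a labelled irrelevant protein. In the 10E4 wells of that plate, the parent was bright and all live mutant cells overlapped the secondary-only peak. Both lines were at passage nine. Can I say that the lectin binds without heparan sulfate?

Yes, you can. Equal binding misleads when cells that make heparan sulfate have grown up within the mutant culture, so that it resembles the parent. Your 10E4 wells show that the mutant was uniformly negative and the parent positive during this very assay, so there is no reason to subclone.

Subtract each line's unstained median and report the comparison with its uncertainty, alongside the irrelevant-protein control. Write that binding was independent of heparan sulfate under these conditions. Keep the claim to that glycan, since the antibody does not report on the others.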